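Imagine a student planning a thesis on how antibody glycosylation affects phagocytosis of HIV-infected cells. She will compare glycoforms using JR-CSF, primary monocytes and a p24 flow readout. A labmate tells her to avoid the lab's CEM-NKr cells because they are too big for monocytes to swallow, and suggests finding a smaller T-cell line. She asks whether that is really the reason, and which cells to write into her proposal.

**Is size the established explanation?**

No, it is only possible. Infected CEM-NKr cells can give no measurable uptake where primary CD4+ T cells do, but surface properties or release of virions and fragments could also explain that.

**Would a smaller line solve it?**

She can't assume so, and shouldn't choose by diameter alone.

**What should she propose?**

Because labs' findings conflict, she should compare infected CEM-NKr and primary CD4+ T cells using shared monocytes and known active, irrelevant and no antibody. She should test glycoforms on whichever beats background, defaulting to primary cells if comparison is impossible.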